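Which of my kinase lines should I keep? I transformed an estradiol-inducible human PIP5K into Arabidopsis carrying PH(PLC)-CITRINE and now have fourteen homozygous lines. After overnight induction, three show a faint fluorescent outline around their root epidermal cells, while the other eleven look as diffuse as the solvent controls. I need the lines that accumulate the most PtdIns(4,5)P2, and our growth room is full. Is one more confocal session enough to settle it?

Most people would keep the three with outlines, but that could throw away your best material. In Arabidopsis roots, PH(PLC) can stay cytosolic through a massive rise in PtdIns(4,5)P2. Nobody knows why, although competing proteins and rapid turnover are candidates. Measure the lipids in all fourteen.

For each line and the parent, prepare induced and mock samples, with at least three replicates of three six-day-old seedlings. Label each with 10 µCi of ³²P-orthophosphate for about 20 hours, extract the lipids, run thin-layer chromatography, and phosphorimage. If you cannot use isotopes, find a collaborator or use phosphoinositide mass spectrometry.

Divide PtdInsP2 and PtdInsP by total labeled phospholipid, then calculate induced/mock changes for each and for PtdInsP2/PtdInsP. Keep lines with parent-like mock levels whose PtdInsP2 and ratio reproducibly rise more than the parent's. Twofold is an unvalidated starting cutoff, so judge it against your scatter.

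Spend your confocal time on the PtdIns4P sensor PH(FAPP1) in another color. Its departure from the plasma membrane supports kinase activity, though it cannot rank your lines.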